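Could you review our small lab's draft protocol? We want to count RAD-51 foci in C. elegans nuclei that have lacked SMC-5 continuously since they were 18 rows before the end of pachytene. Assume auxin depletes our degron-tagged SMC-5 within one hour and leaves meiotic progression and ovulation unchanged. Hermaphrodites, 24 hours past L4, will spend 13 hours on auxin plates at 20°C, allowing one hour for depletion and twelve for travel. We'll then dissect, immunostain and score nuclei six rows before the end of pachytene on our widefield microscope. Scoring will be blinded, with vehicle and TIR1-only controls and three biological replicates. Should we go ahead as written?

Your vehicle and TIR1-only controls cover the main effects of the tag and auxin, and blinding protects the counts. Widefield imaging can merge neighboring foci, but ordinary z-stacks should be adequate for this comparison. With depletion and normal progression granted, the remaining issue is whether the scored nuclei have the history you intend.

Twelve rows in twelve hours assumes that the familiar rate of about one row per hour holds in your worms, and that it holds through late pachytene. The second assumption is weaker. Speed in rows per hour is the number of nuclei passing per hour divided by the number in each row. In late pachytene, apoptosis removes half or more of the nuclei, and each arm ultimately ovulates only about three oocytes per hour. If a row near pachytene exit holds six to ten nuclei, which is my rough estimate, the speed there is only 0.3 to 0.5 rows per hour. Your interval lies upstream of some of that cell death, so it should be faster, but it could still average well below one row per hour in a perfectly normal gonad.

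Your schedule has no margin for this. At an illustrative 0.6 rows per hour, a nucleus scored six rows from the end would have lost SMC-5 only about 13 rows from the end. It would have had the protein available for repair through much of your intended window, and a weak RAD-51 phenotype could be misleading. None of your controls would reveal the error.

Longer exposure solves this, provided you mean that SMC-5 must be absent from row 18 at the latest. Allowing 23 hours for travel covers average speeds down to about half a row per hour, although some foci may then reflect damage from earlier rows.

The size of the slowdown is uncertain, but late depletion is too plausible for me to recommend 13 hours. Use 24 hours on auxin, starting 13 hours past L4 so that the age at dissection stays the same.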